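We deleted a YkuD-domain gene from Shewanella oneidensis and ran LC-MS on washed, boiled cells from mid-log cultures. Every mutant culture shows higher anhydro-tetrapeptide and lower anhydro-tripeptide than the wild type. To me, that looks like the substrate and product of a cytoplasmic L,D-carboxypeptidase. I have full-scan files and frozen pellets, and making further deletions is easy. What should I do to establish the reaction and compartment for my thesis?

Those two peaks need not be substrate and product. Both are released from the sacculus, and removing a periplasmic L,D-transpeptidase can leave that sacculus poor in tripeptide stems. Boiling also pools periplasm with cytoplasm, so more replicates cannot locate the enzyme. I would proceed in this order.

1. Extract the UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide signals from your files. Abundant tetrapeptide precursor with reduced pentapeptide supports your interpretation, because Mpl is ligating untrimmed peptides.
2. Prepare sacculi from the pellets and digest them with muramidase. Depletion of 3-3 bridges, tripeptide stems and glycine-exchanged stems favors a transpeptidase. A carboxypeptidase mutant should keep its 3-3 bridges.
3. Remove the importer gene ampG from both strains and measure cells and supernatants. Their anhydro-tetrapeptide levels should converge if the enzyme is cytoplasmic. A remaining gap suggests that it acts before uptake.
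4. Confirm your answer with signal-peptide prediction, an intact and functional fluorescent fusion, and purified protein tested beside a known carboxypeptidase.

These expectations come from another species, so check your genome for additional transpeptidases or periplasmic carboxypeptidases that could blur them.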